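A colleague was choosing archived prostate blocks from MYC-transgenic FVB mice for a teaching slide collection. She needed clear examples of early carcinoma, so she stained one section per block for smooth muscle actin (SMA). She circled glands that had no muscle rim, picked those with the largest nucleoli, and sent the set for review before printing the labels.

Equating a missing muscle rim with carcinoma is common, but it mislabels pre-invasive cribriform lesions, which in these mice often shed nearly all their SMA while keeping basal cells. She should stain neighboring sections for keratin 5 or p63, with benign glands as positive controls. A slide earns the label "unequivocal carcinoma" only if glands infiltrate stroma or fat and have no basal cells, confirmed on another level. She should also revisit the blander candidates she rejected, because microinvasion grows from cribriform lesions and has milder nuclear atypia than prostatic intraepithelial neoplasia.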